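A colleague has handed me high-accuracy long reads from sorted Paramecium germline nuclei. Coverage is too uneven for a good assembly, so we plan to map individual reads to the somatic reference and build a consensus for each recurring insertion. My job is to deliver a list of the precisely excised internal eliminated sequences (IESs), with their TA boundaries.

An aligner needs enough matching bases between two gaps to keep them apart, however long the read is. Two IESs with a tiny retained spacer can therefore appear as one insertion in every molecule. If I simply demand that one TA-bounded cut restore the reference, I will discard both, because the outer cut also removes the spacer and one TA. I might even blame sequencing error.

So I will hold back failed consensuses and build others at uncalled clusters of clipped reads. At each reference junction I will look for two close TAs, allowing spacers from one base to the shortest distance this mapper resolves dependably. Finding those TAs and that spacer within the germline consensus gives me a trial division.

I will accept it when both parts have TA boundaries, neither is shorter than my confident IESs, their lengths sum to the insertion, and deleting both matches the reference perfectly. Multiple solutions need a flag.

This approach is untested, and accidental matches are easy in AT-rich DNA. Before finalizing, I will inspect reads crossing the whole locus and sequence some amplicons from another extraction.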